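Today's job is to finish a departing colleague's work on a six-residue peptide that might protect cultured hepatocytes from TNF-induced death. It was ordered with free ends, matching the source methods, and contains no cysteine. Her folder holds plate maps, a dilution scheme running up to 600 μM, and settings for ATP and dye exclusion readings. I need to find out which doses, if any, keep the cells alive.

Most people would start by running the dilution series with the existing stock, and that is right here. I would hesitate over a short peptide with terminal cysteines, which can protect when capped yet damage cells when its ends are free. This one has no cysteine, and its ends match the source. I will run the usual series with and without the challenge, calculate viability as 100 × (treated − blank)/(untreated − blank), and judge protection from both readouts at doses that alone leave roughly 90% or more.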